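DNA caught in a protein precipitate never enters a gel. A ligand that prevents precipitation therefore strengthens the free DNA band, just as one that loosens specific binding does. Crediting the whole gain to release from a binding site exaggerates the loss of affinity.

A dark spot on an S9.6 antibody blot is similarly ambiguous. The antibody is meant to detect DNA:RNA hybrids, but also recognises double-stranded RNA left in the preparation, so hybrids are overcounted. Both readouts have a second source that gets credited to the first.

**Exercise**

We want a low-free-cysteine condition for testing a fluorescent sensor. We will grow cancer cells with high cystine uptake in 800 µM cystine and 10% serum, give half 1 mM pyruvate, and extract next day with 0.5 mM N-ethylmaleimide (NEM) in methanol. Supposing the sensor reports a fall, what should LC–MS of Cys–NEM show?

**Solution**

Cys–NEM, like the band and the spot, accepts material from more than one origin and so overstates any single one. Cysteine bound reversibly to pyruvate corresponds to the precipitated DNA: it is released, then counted as free. Here the reagent itself causes the release, by consuming free cysteine. Expect little or no fall, which could get a good sensor rejected.

Even mild NEM extraction reports free and bound cysteine together. An enzyme can clear the blot's unwanted RNA, but here we need a different analyte. Extract without NEM, in 80% methanol, and measure 1DC and 3GC, the irreversible conjugates of cysteine with triose phosphates that form in living cells. Provided triose phosphates stay level, expect both to fall as the pyruvate adduct 2MTDC rises. Compare the sensor with these relative changes.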